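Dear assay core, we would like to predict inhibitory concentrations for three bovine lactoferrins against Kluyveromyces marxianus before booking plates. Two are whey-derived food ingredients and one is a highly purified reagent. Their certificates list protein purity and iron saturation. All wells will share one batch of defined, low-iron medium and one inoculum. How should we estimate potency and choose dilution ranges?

Variable iron in the medium is the usual worry, but your single batch takes care of that. I would look instead at the separate manufacturing routes, because processing changes properties that certificates omit, and activity can follow those. Commercial alpha-1-antitrypsins at equal concentration, for instance, differ in how well they make blood cells damp inflammation, probably because purification leaves different amounts of a free thiol.

For lactoferrin, the hidden difference is probably antifungal fragments. Estimating from empty iron sites could badly overrate your reagent and put its endpoint off the plate. Largely intact protein can be some 16 times weaker than fragment-rich powder, even after depletion to lower saturation. The powder's activity can withstand dialysis and be abolished by iron, without capacity explaining the gap.

Please run each lot on SDS-PAGE at 2 and 100 μg per lane, and base provisional predictions on fragment content. Then send untreated, depleted and loaded portions of each, with protein and iron remeasured. We will test them together up to 1,024 μg/ml, estimating source and iron effects separately.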